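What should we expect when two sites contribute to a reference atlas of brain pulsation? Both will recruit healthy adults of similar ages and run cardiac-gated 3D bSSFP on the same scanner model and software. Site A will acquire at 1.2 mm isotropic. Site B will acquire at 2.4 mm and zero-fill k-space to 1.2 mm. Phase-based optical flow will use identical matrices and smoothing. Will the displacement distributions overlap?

Best answer: Vendor differences are the usual fear in multisite work, but your scanners and software match.

Look instead at how much detail is really measured before an algorithm converts brightness changes into motion. Interpolation supplies smaller pixels without separating materials that were blended during acquisition. When such a blend fluctuates in intensity, the algorithm may report that something moved, so lost detail cannot be counted on to lower the reading.

Site B's files will say 1.2 mm, but tissue and cerebrospinal fluid will still be mixed on a 2.4 mm scale. If the sites differ, expect B to read higher. Pooling could then raise and widen your normal range, making excessive pulsation in a finely scanned patient look ordinary.

The direction comes from experience with this method more than from theory. Brain displacement estimates agree between 1.2 and 1.8 mm, and can be inflated beyond that even when matrix size and physical smoothing are equal. Partial volume is the likely but untested reason. I can't predict the size of the gap, and you shouldn't assume zero-filling closes it.

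Have both sites acquire at one resolution within that range, such as 1.6 mm, and record acquired and reconstructed spacing separately. If B cannot change, scan the same volunteers twice with each protocol. Keep separate atlases unless the difference between protocols is within scan-rescan variability.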